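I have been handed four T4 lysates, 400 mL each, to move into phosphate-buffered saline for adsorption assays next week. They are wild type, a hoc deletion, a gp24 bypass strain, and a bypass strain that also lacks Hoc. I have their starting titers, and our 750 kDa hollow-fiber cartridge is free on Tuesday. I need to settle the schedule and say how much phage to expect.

I cannot promise one yield for all four. Hoc hardly matters for heat tolerance, but heads lacking both it and gp24 can lose infectivity during pumped filtration. I will run that strain through Sepharose 4B by gravity in the final buffer, in batches, collecting the void peak. Dilute stock will probably do for adsorption. The evidence is thin, so if I need the cartridge, I will first pilot an aliquot beside wild type and an unpumped control, dividing output titer times volume by input titer times volume to get recovery.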